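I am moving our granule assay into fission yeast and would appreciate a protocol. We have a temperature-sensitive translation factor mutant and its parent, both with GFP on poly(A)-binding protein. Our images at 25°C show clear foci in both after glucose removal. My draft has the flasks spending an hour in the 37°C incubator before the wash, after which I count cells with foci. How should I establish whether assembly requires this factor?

Settle the length of the warm incubation first. In budding yeast, an hour at 37°C can itself inhibit the granules that follow glucose removal. If your species behaves similarly, the mutant could look defective beside unheated cells, or a true defect could vanish beside a suppressed parent. The evidence is narrow and the timings are not established for fission yeast, so treat these numbers as starting points.

1. Grow the parent to mid-log phase at 25°C. Follow foci after glucose removal and choose an early scoring time with a clear response. Ten minutes suits budding yeast.
2. Resuspend portions in glucose medium prewarmed to 37°C for 10, 20, 30 or 60 minutes, leaving another unshifted.
3. Wash each into medium with or without glucose, keeping shifted cells warm to limit protein recovery in the eventual mutant experiment. Image at your chosen time.
4. Calculate induction as the percentage of starved cells with foci minus the percentage of fed cells with foci. An absence of foci in heated, fed cells does not show that the heat was harmless.
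5. Choose a brief hold, starting with 10 minutes, that leaves induction close to the unshifted value. If the response is weak, use less heat. Starving longer risks missing granules that dissolve and lets slow mutants catch up.
6. Run both strains, shifted and unshifted, fed and starved. Count at least 100 cells per condition blind, in each of three biological replicates.
7. Test the genotype-by-temperature interaction. A requirement for the factor is supported if shifting costs the mutant substantially more induction than the parent.

Should the mutant respond normally, pilot an hour at a semi-permissive temperature such as 33°C, or deplete the factor without heating. A negative remains inconclusive until you show that the protein or its activity was lost.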